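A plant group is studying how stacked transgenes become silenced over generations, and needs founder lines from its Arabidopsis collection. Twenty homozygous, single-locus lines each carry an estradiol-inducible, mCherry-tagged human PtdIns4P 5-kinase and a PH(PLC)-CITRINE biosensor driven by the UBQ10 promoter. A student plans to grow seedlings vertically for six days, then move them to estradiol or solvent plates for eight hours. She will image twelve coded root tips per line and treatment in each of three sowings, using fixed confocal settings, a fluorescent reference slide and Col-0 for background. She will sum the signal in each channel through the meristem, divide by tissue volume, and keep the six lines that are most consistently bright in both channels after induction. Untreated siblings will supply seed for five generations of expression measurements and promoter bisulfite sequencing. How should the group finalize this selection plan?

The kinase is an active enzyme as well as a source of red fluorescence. Does the selection depend on what that enzyme does, or on whether the biosensor responds to it? The stated facts do not establish that the sensor will move after induction. However, the student sums each channel through the meristem and divides by volume, so a CITRINE molecule counts much the same in the cytosol as on a membrane. The score reflects how much protein a line makes, which is what a silencing study needs, and nobody is inferring lipid levels from it.

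Kinase activity could disturb root growth, but eight hours should limit the distortion, and the solvent plates would show a large change in CITRINE brightness. Seed comes from untreated siblings, so induced damage will not enter the pedigrees. Fixed settings, the reference slide, Col-0 and three sowings cover drift, background and batch variation.

The group should finalize the plan as written, keeping the six lines most consistently bright in both channels and propagating their untreated siblings for five generations.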